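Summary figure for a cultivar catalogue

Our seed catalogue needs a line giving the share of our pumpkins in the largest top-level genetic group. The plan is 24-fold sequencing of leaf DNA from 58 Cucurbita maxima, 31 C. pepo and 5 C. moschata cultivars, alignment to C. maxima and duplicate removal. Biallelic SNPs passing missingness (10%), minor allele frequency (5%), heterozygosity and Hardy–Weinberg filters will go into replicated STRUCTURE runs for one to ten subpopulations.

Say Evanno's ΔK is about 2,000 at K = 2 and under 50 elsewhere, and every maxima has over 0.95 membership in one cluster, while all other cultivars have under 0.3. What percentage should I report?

The ΔK peak supports two groups at the top level, and the assignments are clear. All 58 C. maxima cultivars fall in one cluster, while the other 36 have more than 0.7 membership in the second.

Could STRUCTURE's assumption of random mating within clusters have imposed that division, given that cultivars hardly breed that way? It could if the differences were subtle or many cultivars sat near the boundary. Here the split follows a species boundary, differences between these species far exceed those among cultivars within them, and no membership in the maxima cluster lies between 0.3 and 0.95. PCA or a distance tree should separate the same 58 plants. The five C. moschata might part from C. pepo at a finer level, but that would only subdivide the smaller group.

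The share is therefore 58 of 94, or 61.7%. Report that about 62% of the cultivars belong to the largest genetic group, which corresponds to C. maxima.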